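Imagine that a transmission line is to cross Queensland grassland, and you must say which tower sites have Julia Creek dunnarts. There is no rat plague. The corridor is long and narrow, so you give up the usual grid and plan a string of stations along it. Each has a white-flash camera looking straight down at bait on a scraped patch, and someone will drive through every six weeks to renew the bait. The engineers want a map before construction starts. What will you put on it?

You will be tempted to mark a site as clear when its cameras show lots of animals and no dunnart. But a photograph of a planigale tells you only that the camera can detect planigales. This setup is better than box traps for those, while confirming Julia Creek dunnarts at something like a tenth of the nightly rate of freshly baited traps. Arrange the stations in a line and each is still the same station, so expect the same trouble.

If the dunnart dislikes the flash or the bare patch, more frequent servicing won't close the gap. If old bait or season accounts for some of it, a fair comparison will narrow it. Different labs get different answers here, so make that comparison yourself.

First, find a place known to hold the species. Run traps for a few nights, then cameras, and keep swapping, with equally fresh bait throughout. Next, count independent dunnart records, treating photographs as separate events when ten minutes lie between them. Keep two tallies, one rejecting the doubtful pictures and one accepting them. Divide by the nights each kind of device was actually working, summed over devices. That is p, and everything else hangs on it.

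Now take a tower site with n device-nights. Your chance of finding a resident population is P = 1 − (1 − p)^n. For 95%, you need ln(0.05)/ln(1 − p) nights, or about three divided by p. You can see that a tenth of the rate costs ten times the effort. Do the sums again at the Poisson confidence limits of your count, and allow extra, because recaptures or fewer animals along the route can make the answer too hopeful.

So budget for repeated box trapping, and change to cameras only if they earn it in your comparison. On the map, print P at every blank site, and mark those with low values as inconclusive.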